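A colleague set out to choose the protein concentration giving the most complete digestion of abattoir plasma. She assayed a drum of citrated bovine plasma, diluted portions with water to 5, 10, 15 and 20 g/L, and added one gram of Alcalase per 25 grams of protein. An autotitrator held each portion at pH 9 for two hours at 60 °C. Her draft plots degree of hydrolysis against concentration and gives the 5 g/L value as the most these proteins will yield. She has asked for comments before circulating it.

Dialyse the stock and rebuild the series before quoting a maximum. Small solutes in citrated plasma can take about a third off measured hydrolysis even at 5 g/L, and around half at the top of this range. Adding water does not reduce their amount relative to enzyme, which may be why dilution fails to cure the problem. Even a flat stretch at low concentrations is no proof of an uninhibited reaction.

For the repeat, save an untreated portion and seal the rest in membrane with a cutoff of roughly 14 kDa. Keep it cold in distilled water, changing the bath until conductivity remains near the fresh water reading of about 1 µS/cm. Next, determine the protein content of the recovered plasma. The drum's assay no longer applies, and using it would give incorrect loadings and hydrolysis values. Work out dilutions and enzyme additions from the new result, then digest treated and untreated portions at no fewer than the two extreme concentrations.

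Convert the titrations using DH (%) = 100 × V × N / (m × 0.992 × 8.3), with V in mL of base, N its normality and m in grams of protein. The constants are the dissociation factor for these conditions and the peptide bond content in meq/g.

The revised report should show how far apart the preparations lie and whether any downward trend survives. A trend that dialysis abolishes should not be assigned to protein concentration. A free amino group assay will help rule out a titration artefact. If product composition matters, she should also compare peptide sizes in digests stopped at the same DH.

These expectations rest on a single enzyme and plasma source, so her repeat is the real test. She should name no responsible solute without adding it back, and should retain the untreated results if production will use plasma straight from the drum.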